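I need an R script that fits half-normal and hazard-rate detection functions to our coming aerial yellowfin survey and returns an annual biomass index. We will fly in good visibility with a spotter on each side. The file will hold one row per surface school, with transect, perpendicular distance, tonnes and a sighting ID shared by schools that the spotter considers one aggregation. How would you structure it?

Your sighting IDs are a spotter's judgement. Such tuna sightings can thin out and grow with distance while total schools and tonnage stay flat, presumably through splitting nearby and lumping far away. A spurious detection probability of 0.8 would add 25%.

Begin the script by making equal-width bands with `cut()`, then plot `table(d$band)` and `xtabs(tonnes ~ band, d)`, bootstrapping transects for intervals. If these totals decline, proceed to your two models. If the intervals exclude an important decline out to distance w, make your first relative index a strip estimate: included tonnes divided by `2 * w * length_flown`.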